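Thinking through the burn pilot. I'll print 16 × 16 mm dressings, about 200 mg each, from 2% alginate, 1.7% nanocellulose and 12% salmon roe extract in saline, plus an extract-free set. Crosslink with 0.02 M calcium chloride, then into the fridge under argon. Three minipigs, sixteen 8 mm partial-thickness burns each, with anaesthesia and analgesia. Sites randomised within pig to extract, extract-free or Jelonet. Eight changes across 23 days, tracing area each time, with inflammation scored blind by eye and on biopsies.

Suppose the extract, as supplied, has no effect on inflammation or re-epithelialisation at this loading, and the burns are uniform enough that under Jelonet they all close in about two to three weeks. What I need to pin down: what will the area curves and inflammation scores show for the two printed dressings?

If your pilot produced a misleading difference, I would look first for something that travels with the extract, since randomisation and blinding cannot remove that.

Endotoxin is one candidate. Alginate and nanocellulose can both carry it, but they are the same in your two printed dressings, so their contribution would mainly affect the comparison with Jelonet. Any endotoxin already in the extract is covered by your assumption that it has no effect as supplied. Preparation would have to add enough to inflame an open burn that is already exposed to skin bacteria, which is unlikely with clean handling.

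Storage is the next place I would look, because roe components could oxidise or support microbial growth, making the applied material different from what was supplied. Refrigeration under argon strongly limits oxidation, and the cold slows growth. Argon does not sterilise, but with aseptic preparation I would not expect enough spoilage to shift healing.

The extract could also bind some calcium and soften the gel. That would matter if the dressing disintegrated or dried out between changes, but both versions have the same polymer content, and nanocellulose provides support independently of calcium. A small handling difference is more likely than a change in closure time.

You should expect the two printed dressings to give essentially overlapping area curves and similar inflammation scores. Areas may hold steady or enlarge slightly in the first few days, then shrink to closure at roughly two to three weeks. Visible inflammation should peak early and subside, with some persisting in biopsies after closure. Both printed dressings might differ somewhat from Jelonet through moisture retention or ease of removal, but that would be an effect of the shared gel. Any gap between extract and extract-free sites should be small and inconsistent across pigs.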